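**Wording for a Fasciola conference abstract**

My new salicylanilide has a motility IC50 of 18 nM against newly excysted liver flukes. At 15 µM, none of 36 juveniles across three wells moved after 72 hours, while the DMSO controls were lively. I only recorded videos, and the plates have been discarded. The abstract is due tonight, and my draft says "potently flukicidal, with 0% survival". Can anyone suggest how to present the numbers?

Write this instead: "The compound inhibited motility with an IC50 of 18 nM. At 15 µM, 0 of 36 juveniles moved after 72 hours. Survival was not determined."

Your videos cannot support "flukicidal" or "0% survival". Salicylanilides can leave juveniles completely still but alive for days, even at around a thousand times the motility IC50, which is roughly your dose. The evidence is too sparse to predict what fraction of yours lived, and more filming would not tell you.

Before the conference, repeat the exposure and test viability. Straight after the last video, rinse the flukes three times with 37°C PBS. Give them 20 minutes in the dark at 37°C with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL), then image both colours. Green alone means viable, red alone means dead, and unclear animals are listed separately. DMSO controls should be green, and susceptible flukes given 40 µM triclabendazole for 72 hours should be red.

Report 100 × viable / examined, with counts, separately from motility. Claim killing only if the stain confirms it.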